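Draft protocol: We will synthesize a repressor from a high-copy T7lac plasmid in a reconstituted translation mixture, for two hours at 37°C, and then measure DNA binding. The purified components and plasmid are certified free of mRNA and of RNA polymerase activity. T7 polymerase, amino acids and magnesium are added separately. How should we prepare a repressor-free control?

Comments: The obvious control withholds one component and counts the result as nothing. That can fail when a weaker route survives and abundant material amplifies it. In living E. coli without T7 polymerase, these plasmids can give IPTG-adjustable expression above native levels, probably through host polymerase.

Any such route needs some enzyme to transcribe the gene, however. This mixture has no other polymerase and no ready-made message, so extra template has nothing to amplify. Simple omission is sound.

1. Prepare one master mix containing the plasmid, and divide it.
2. Add T7 polymerase to one half and its storage buffer to the other.
3. Incubate both, and use the buffer-only reaction as the binding blank.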